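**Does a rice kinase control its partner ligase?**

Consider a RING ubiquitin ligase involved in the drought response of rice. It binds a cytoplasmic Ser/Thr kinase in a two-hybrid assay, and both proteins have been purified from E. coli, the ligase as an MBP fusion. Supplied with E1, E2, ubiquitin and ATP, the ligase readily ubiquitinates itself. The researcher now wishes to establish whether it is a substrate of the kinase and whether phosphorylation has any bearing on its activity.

Activity without added kinase seems to show that phosphate is unnecessary. Yet the ligase has already spent hours among the Ser/Thr kinases of E. coli, which may have activated it and occupied the very sites under investigation. Support for this possibility is narrow and qualitative, so it must be tested by removing phosphate and putting it back. Pretreatment can be omitted if the intact mass shows an unmodified protein.

As a starting procedure, dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 with 1 mM DTT, including salt if needed, and set some aside untreated. Expose the remainder to lambda phosphatase in its buffer plus 1 mM MnCl₂ at 30°C for two hours, using a dose beyond which the phospho-signal falls no further. A mock portion undergoes every manipulation without phosphatase.

Next, recover the ligase by repurification, or add orthovanadate to every sample if the later enzymes prove tolerant. Heat and EDTA are unsuitable because the RING fold depends on bound zinc.

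Rephosphorylate some of the stripped ligase with kinase at 30°C for one hour in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the kinase's preferred metal. Run a parallel reaction with tag alone or, better, inactive kinase.

For the untreated, mock, stripped and rephosphorylated material, determine the ratio of phospho-signal to MBP signal and assay equal quantities for auto-ubiquitination. Verify that ubiquitinated kinase is not contributing to the ladder.

When signal and activity decline together and both return, phosphorylation probably stimulates the ligase. The return is what distinguishes regulation from damage. When activity persists after confirmed phosphate removal, the modification is dispensable under these conditions. A signal that will not decline points to inaccessible sites or nonspecific antibody binding. Claiming a strict requirement takes site mapping by mass spectrometry and mutagenesis, and regulation in rice plants requires separate work.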